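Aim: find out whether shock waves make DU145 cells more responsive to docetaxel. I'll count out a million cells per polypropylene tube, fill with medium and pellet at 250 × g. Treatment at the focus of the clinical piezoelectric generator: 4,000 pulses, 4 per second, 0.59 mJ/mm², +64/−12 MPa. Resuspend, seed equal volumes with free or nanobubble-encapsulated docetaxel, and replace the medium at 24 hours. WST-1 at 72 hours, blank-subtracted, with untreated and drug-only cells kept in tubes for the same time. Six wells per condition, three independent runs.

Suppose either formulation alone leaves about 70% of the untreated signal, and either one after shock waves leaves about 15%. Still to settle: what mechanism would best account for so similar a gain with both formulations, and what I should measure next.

Let's imagine we announce sensitisation and turn out to be wrong. Our untreated and drug-only tubes would look fine, because neither experiences shock waves. We count cells before treatment and seed equal volumes afterwards, so any cells destroyed in the tube get credited to the drug.

How much loss would it take? If the drug leaves 70%, shock waves alone need only leave about 21% to give our 15% with no interaction. We are delivering 4,000 pulses over about 17 minutes to a pellet at the focus, with a −12 MPa tensile phase capable of driving cavitation. Heavy lysis, poor reattachment and slowed growth are quite plausible at that dose. Membrane permeabilisation could also help, but pores mostly reseal within seconds to minutes, probably before we add drug, and free docetaxel already crosses membranes readily.

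Our likeliest explanation for the matching results is therefore direct shock-wave damage common to both arms, and sensitisation remains unshown. Next we measure shock waves without drug, counting viable cells immediately and reading WST-1 at 72 hours. Then we titrate the pulses down, seed equal viable numbers, and compare docetaxel dose responses, each normalised to its own drug-free control, including empty nanobubbles. Uptake studies become worthwhile only if those curves shift.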